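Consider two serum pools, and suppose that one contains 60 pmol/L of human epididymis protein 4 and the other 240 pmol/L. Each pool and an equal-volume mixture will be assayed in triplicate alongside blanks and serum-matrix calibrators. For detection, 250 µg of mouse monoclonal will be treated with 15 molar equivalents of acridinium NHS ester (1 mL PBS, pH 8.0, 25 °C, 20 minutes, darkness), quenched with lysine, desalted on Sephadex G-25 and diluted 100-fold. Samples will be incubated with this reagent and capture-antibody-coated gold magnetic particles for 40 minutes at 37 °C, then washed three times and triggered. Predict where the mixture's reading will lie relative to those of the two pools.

It helps to follow an HE4 molecule through the assay. When the pools are mixed, it moves from one serum into a very similar one. It is a small, soluble, disulfide-stabilised protein with little reason to unfold or precipitate while waiting, so the mixture contains (60 + 240)/2 = 150 pmol/L. It then spends 40 minutes at body temperature meeting both antibodies, and is counted only if it holds both through three washes.

Could it find the antibodies already occupied by other HE4 molecules, as in a high-dose hook? If the conjugate leaves the column in roughly 2 mL, the 100-fold dilution gives about 1 µg/mL, or 7 nmol/L. That is around thirty times the concentration in the high pool. The particle capacity isn't stated, but even 100 µL of that pool contains only 24 fmol of HE4, equivalent to a few nanograms of capture antibody. HE4 would probably need to be at least tenfold higher to flatten the response seriously. Here, each molecule has about the same chance of forming a sandwich in all three samples, even if binding hasn't reached equilibrium.

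The label must also arrive able to flash. Acridinium esters can hydrolyse or form a pseudobase in alkali, but 20 minutes at pH 8 in darkness is mild, as is the assay incubation, and the usual acidic first trigger reverses pseudobase formation. Lysine caps the unreacted ester, and the column and washes remove it. Any modest loss of activity affects samples and calibrators alike.

I would expect the mixture to read about 150 pmol/L, halfway between the pools. Its blank-subtracted light output should also lie close to their arithmetic mean, at roughly 2.5 times the low pool and 0.63 times the high pool, with any slight curvature handled by the calibration.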